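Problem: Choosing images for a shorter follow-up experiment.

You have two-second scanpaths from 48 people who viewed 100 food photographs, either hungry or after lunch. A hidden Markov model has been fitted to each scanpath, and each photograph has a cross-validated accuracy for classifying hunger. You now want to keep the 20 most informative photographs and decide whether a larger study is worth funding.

First establish that there is a stable effect to follow up. Model fitting begins from random values, so a photograph can top the ranking through a lucky fit. Even the average over all photographs can move by a few percentage points between seeds, enough to change significance. A permutation test on your existing fits is blind to that variation.

1. Write down at least ten seeds. Refit every scanpath under each, with the same state count and ordering rule.
2. Start with one feature, the first principal component of the parameters. Admit more only through nested cross-validation.
3. Cross-validate every photograph under every seed. Derive scaling, components and classifier from the training participants alone, scaling hungry and fed viewers together.
4. Reassign hunger labels among participants about 2,000 times and rerun step 3. Calculate p = (1 + b)/(1 + B), where b of the B shuffles reach the observed accuracy. With equal groups, the shuffles should center near 50%. If they lie well above it, look for leakage before proceeding.
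5. List each seed's mean, median, empirical chance level and p-value. The median may be steadier, but it needs its own permutation distribution because its null can exceed 50%.
6. Compare the photograph rankings across seeds. Never credit a photograph with its best seed, since that can manufacture roughly ten points of apparent accuracy.
7. Test fixation counts and durations as well. They may offer a better outcome for the follow-up.

If significance depends on the seed, describe the effect as fragile in the proposal. If the rankings also reshuffle, the data do not justify your shortlist. A stable shortlist still needs confirming in new participants. The sizes mentioned here rest on narrow evidence, so let your own spread across seeds guide the decision.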